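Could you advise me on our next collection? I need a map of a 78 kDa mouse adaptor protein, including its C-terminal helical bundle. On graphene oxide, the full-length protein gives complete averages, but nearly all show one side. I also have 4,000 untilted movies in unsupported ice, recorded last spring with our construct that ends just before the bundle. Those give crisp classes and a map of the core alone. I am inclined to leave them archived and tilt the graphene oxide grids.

Go ahead with a tilt test. Old movies deserve another search when a full-length protein loses density in unsupported ice, because a minority may have stayed intact in orientations that graphene oxide lacks. Your spring construct, however, ends before the bundle. Its map shows what you put on the grid, and no classification can recover a region that was never expressed.

Record a small batch of the full-length sample at 30–35°, choosing thin ice. Correct the motion, fit defocus per particle and run 2D classification. You want to see unfamiliar views in which both the core and the bundle have distinct helices. If they appear, refine those particles with your untilted graphene oxide set and check whether angular coverage, directional resolution and bundle density improve.

Book a longer run only after that check. Both the tilt and the support reduce contrast, and outcomes at this size are mixed. You may gain a much more even map, or gain views while the resolution stays modest.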